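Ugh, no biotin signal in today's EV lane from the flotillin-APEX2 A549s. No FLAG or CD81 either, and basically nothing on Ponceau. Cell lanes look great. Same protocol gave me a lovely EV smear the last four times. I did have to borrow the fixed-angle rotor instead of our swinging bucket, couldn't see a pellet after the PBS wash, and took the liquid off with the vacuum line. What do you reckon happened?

You most likely aspirated the pellet. A blank Ponceau with no FLAG or CD81 means the material is missing, and the good cell lanes show that labelling and detection worked. In a fixed-angle rotor, EVs form a thin, often invisible film on the outer wall, which slips off easily after a PBS wash.

The next possibility is that they stayed on the wall while you resuspended at the bottom. If you still have the tube, rinse that wall with 30 µL of sample buffer and blot it. Less likely, they pelleted poorly, so check that your rpm gave 100,000 × g in this rotor and compare k-factors for the run time.

Next time, mark the outward side of each tube and unload as soon as the rotor stops. Pipette the liquid off from the opposite side, leaving 50 to 100 µL, then wash that repeatedly over the marked area after 15 minutes on ice. Keep both supernatants and a tenth of the first resuspended pellet until you've seen the blot. CD81 before the wash but not after pins the loss on that step, and respinning the supernatant should recover it.

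If it happens again, wait for the swinging bucket or replace the wash with a size exclusion column. I wouldn't change the labelling.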